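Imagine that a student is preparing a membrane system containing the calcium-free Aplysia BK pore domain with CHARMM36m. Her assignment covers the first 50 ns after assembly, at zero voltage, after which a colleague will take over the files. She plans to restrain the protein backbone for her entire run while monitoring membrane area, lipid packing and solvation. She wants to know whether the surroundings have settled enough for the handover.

**Question 1. When do backbone restraints give a misleading answer for this pore?**

They mislead when they remain on during current measurements meant to identify its functional state. The held calcium-free pore conducts like an open one, whereas the released pore compacts slightly, loses much of its water and carries about one tenth as much current. Someone who saw only the held pore could therefore call the structure open on the strength of a simulation setting.

**Question 2. Does that give the student any reason to change her plan?**

It does not. Her run is the first 50 ns of equilibration, and she is neither measuring current nor assigning a state. A newly assembled system has packing gaps and poorly arranged solvent, and a protein that moves too soon can deform in response to them. Water and lipids must settle first, so restraining the backbone for her whole run is correct.

**Question 3. How should she carry out the work?**

She should proceed with ordinary restrained equilibration.

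1. She checks that the cavity starts hydrated and that no lipid has been built inside it.
2. She adds dummy atoms that weakly repel only lipid tail carbons, so that tails stay out of the cavity while water and ions move freely.
3. She applies backbone position restraints, using the deposited coordinates as the reference, and minimises the energy to remove clashes.
4. She brings the system to its target temperature and pressure and completes the 50 ns with the restraints on and the voltage off.
5. She confirms that membrane area and cavity water have levelled off and that lipids have packed around the protein.
6. She saves the coordinates, velocities and restraint settings, marking them as the end of restrained equilibration.

Once those checks are satisfied, she should hand over the system as planned.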